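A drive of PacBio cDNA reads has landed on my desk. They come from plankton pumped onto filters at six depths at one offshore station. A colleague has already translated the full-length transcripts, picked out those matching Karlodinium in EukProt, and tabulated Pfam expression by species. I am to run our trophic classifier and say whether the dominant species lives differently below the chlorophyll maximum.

Every transcript in that table got there by matching EukProt. Long reads spare me assembly errors, but a complete transcript with no close reference still drops out and looks unexpressed. If the deep cells rely on such genes, the reference could decide my depth pattern, however deeply we sequenced.

I'll therefore assign the same proteins again with PhyloDB under unchanged settings, first checking species coverage and whether the databases share source transcriptomes, which would make agreement less telling. Sufficiently complete profiles get the same features, training scaler and classifier. Then I'll plot both sets of calls against depth. A transition seen in only one remains unresolved, and I can't assume either database is better.

I'll also add up transcripts per million by KEGG pathway in each bin, setting photosynthesis and carbon fixation against digestion, fatty acid degradation and autophagy. Catabolism in dim water needn't mean feeding. Only a transition that survives the swap and fits the pathways and known biology goes in my report, as a prediction awaiting ingestion measurements.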